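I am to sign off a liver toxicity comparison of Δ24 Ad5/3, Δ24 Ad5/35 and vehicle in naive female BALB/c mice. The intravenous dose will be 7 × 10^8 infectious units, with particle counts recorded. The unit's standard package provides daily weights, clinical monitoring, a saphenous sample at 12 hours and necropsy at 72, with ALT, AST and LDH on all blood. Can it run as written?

We will be inferring safety from markers that come and go, and that fails when damage falls outside the period sampled. These vectors have two periods to consider. Capsids probably drive an enzyme rise around half a day in, which tracks Kupffer cell death, while injury linked to viral gene expression can appear at 48–72 hours. Necropsy blood alone could make a toxic vector look clean.

Is either period uncovered? The saphenous sample falls in the first, the necropsy in the second, and both get the full panel, controls included. The strain, dose and capsids are also those for which this timing is recommended.

I'll approve it unchanged. Since findings vary among labs, I'll check which pattern we get from these same samples, using ANOVA at each time with Dunnett's test against vehicle.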